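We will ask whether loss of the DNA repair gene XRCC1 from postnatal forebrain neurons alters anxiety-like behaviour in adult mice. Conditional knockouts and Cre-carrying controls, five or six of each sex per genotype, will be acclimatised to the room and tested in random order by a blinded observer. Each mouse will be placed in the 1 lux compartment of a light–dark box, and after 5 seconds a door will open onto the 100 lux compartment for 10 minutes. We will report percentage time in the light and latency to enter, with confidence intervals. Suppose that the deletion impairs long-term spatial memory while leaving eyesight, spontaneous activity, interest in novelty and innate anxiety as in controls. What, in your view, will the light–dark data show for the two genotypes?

The light–dark box was developed for sighted, normally mobile mice, and it relies on a conflict between avoiding brightness and exploring somewhere new. On your assumptions, the knockouts retain everything that conflict needs.

I would first consider movement, since a sluggish mouse enters late and a hyperactive one crosses more often, either of which can look like altered anxiety. That would take an appreciable locomotor difference, and you have specified that spontaneous activity and interest in novelty are unchanged. Distance moved in the dark will give you an easy check.

The memory deficit could matter if the mice had to recall a location or an earlier session. Here they have one ten-minute exposure, with the doorway and light directly perceptible. Slightly altered habituation late in the session is conceivable, but a long-term memory deficit gives little reason to expect it, and it would not affect the first entry.

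I expect the genotypes to show similar percentage time in the light and similar latency, with confidence intervals for the differences most likely spanning zero. Both will probably spend less than half their time in the light, and latency will be the noisier measure. With ten to twelve mice per genotype, that would argue against a large anxiety change while leaving small effects unresolved.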